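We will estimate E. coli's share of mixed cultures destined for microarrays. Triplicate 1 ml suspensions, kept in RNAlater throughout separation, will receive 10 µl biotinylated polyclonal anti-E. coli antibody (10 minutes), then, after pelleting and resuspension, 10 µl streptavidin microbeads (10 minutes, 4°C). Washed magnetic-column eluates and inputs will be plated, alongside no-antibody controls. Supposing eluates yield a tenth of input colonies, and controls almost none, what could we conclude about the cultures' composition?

Your colony ratio reflects E. coli's share multiplied by the fraction you recover, so it gives composition only if capture is nearly complete. The clean no-antibody control shows that little sticks nonspecifically, but says nothing about target cells escaping.

Escape is my main concern here. RNAlater is a very concentrated, mildly acidic sulfate solution, the sort of medium used to salt out immunoglobulins. Adding 10 µl of antibody to 1 ml leaves it essentially at full strength, so antibody is likely to aggregate or bind poorly during your ten minutes, and the beads may clump too. Poorly labelled E. coli will then run through the column. Even 50% recovery would make your estimate wrong twofold, and considerably worse is plausible. A culture that was mostly E. coli could give exactly your result.

Plating adds a smaller uncertainty. The preservative may reduce viability unequally between species, and antibody-linked clumps count as single colonies. Treating inputs identically cancels only part of this.

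You therefore could not conclude that E. coli makes up a tenth of the culture. Provided the eluted colonies are E. coli, a tenth is at best a rough floor among surviving cells, and the true share is probably higher. Run pure E. coli and known mixtures through the procedure in RNAlater and in buffer, plating the flow-through as well. For the separation, try buffer with much-diluted RNAlater, checking both recovery and RNA preservation. For composition alone, use differential plating before preservation or species-specific qPCR.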